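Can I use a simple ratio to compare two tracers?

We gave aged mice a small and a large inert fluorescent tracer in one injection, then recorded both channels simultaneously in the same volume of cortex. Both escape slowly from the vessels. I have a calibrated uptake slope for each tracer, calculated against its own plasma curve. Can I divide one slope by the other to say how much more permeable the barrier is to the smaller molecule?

A slow uptake slope reflects permeability multiplied by vessel surface. Across regions, surface can differ, so you would report plasma volume and contrasts both adjusted and unadjusted for it. Wide vessels hold extra plasma per unit surface, so adjustment can also erase real permeability differences. Lesion findings are mixed, so check plasma volume yourself if you ever study lesions.

Your tracers, however, cross the same vessels at the same moment, and surface cancels. Go ahead and divide within each mouse, then report the geometric mean ratio with its confidence interval.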